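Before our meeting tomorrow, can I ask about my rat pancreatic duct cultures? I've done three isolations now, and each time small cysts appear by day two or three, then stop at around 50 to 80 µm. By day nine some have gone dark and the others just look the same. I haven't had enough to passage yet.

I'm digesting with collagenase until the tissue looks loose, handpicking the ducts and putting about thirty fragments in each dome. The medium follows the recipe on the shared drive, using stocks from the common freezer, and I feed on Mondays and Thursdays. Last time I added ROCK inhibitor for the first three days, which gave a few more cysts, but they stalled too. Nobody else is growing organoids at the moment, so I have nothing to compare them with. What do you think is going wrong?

My best guess is weak Wnt signalling, most likely from inactive R-spondin. Ducts can seal into cysts without dividing much, so yours seem to survive isolation and then lack a growth signal. That also fits ROCK inhibitor improving only the numbers.

I'd work through these in order:

- The stocks may have deteriorated, since nobody is using them. Get fresh or recently validated R-spondin, ideally with new EGF, FGF10 and Noggin, and use complete medium within a week.
- The recipe may be incomplete or unsuited to rat. Compare it with a published pancreatic duct medium, typically including 10% R-spondin conditioned medium (or 500 to 1,000 ng/ml recombinant), 50 ng/ml EGF, 100 ng/ml FGF10, Noggin and 10 mM nicotinamide.
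- Factors may run low between feeds, so switch to Monday, Wednesday and Friday.

Keep the isolation as it is, and split the next one between current medium, fresh medium, and fresh medium plus Wnt3a and 0.5 µM A83-01, all with initial ROCK inhibitor. Photograph the same cysts on days three, five and seven. Rescue by fresh medium implicates the stocks, while rescue only with the additions implicates the recipe. If everything stalls, borrow a growing mouse line to test the medium and matrix before using more rats.

Keep any clear cysts, as they may restart, and bring the recipe and stock dates tomorrow.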